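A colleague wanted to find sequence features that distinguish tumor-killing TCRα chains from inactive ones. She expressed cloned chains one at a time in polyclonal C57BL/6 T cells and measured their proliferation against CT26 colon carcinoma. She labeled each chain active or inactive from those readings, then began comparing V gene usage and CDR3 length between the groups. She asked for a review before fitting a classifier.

The labels need attention before any model is fitted. A T cell can kill CT26 without measurably multiplying in response to it, so perhaps half of the true killers could be sitting in the inactive group. A classifier would then be trained to reject chains she wants to find.

She should rescreen the panel against mitomycin-treated CT26 and BALB/c splenocytes side by side. These splenocytes carry the tumor's MHC haplotype and include professional antigen-presenting cells. Within each assay, a response counts if it significantly exceeds the chain's syngeneic and unstimulated backgrounds and the allogeneic responses of untransduced and vector-only cells. One positive assay is enough to proceed.

The final label should come from cytotoxicity, because splenocytes may display antigens CT26 lacks. An active chain kills CT26 significantly better than control T cells and spares a C57BL/6 tumor.

The extent of mislabeling is uncertain, as the supporting evidence is narrow. She can measure it by comparing her old labels with killing. Chains negative in both screens also need a killing test before serving as inactive examples.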